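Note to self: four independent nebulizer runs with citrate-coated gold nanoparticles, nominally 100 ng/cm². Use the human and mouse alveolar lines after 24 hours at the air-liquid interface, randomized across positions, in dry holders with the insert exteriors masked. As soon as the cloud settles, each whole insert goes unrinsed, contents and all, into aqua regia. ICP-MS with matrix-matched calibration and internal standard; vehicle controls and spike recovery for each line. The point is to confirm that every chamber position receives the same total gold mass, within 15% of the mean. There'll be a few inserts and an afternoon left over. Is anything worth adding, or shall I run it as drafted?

A gold particle leaves the nebulizer in a droplet, drifts down and lands on the cell layer or the inner wall of an insert. If it heads for the outside, it meets the mask. Could it arrive from underneath, or escape that way? The holders are dry, so there is no shared medium to carry gold between positions or draw it out through the membrane.

During the short wait for the cloud to settle, the particle may aggregate in the surface liquid, stick to mucus or surfactant, or begin to enter a cell. The human and mouse lines could differ in all of these. Yet none changes the mass in the insert, and randomization keeps cell line from being systematically tied to position. Cells might dislike the dry holder, but a stressed cell retains its gold for this purpose just as well.

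Next comes the transfer, where a rinse or a scrape would normally lose material. Here the whole insert goes in with its contents. Gold on the inner wall is counted too, which would matter for a claim about cellular dose, but the stated quantity is total mass per position.

In aqua regia the particle dissolves, and chloride keeps the gold in solution. The plastic need not dissolve for its surface to be stripped. Losses to residue or suppression by cell material are addressed by the spike recoveries for each line, the matched calibration and the internal standard, while vehicle controls reveal background.

Is there enough to measure? Even a small insert of 0.33 cm² should receive about 33 ng, giving roughly a microgram per litre in 30 mL, comfortably within ICP-MS range. Four independent runs allow a persistently high or low position to be distinguished from one erratic cloud, and the 15% criterion is already fixed.

Viability, uptake or particle imaging could fill the spare afternoon, but none would alter the judgement about uniformity. Run it as drafted.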